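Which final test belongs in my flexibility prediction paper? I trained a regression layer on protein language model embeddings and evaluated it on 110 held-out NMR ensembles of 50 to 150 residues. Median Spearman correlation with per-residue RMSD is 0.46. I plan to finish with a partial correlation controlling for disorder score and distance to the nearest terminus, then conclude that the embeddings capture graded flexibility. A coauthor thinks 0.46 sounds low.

A plain loop detector could pass that final test. Internal, ordered loops generally have higher RMSD than helices and strands, and neither covariate removes that contrast.

Let a direct contest decide instead. Turn PSIPRED predictions into a profile with coil at 3, strand at 2 and helix at 1. Calculate your reference RMSDs using sliding ten-residue superpositions, averaged over the windows covering each residue. Correlate both profiles with that reference in every protein, using Spearman with midranks. Subtract the PSIPRED score from yours, then publish both medians, the median difference and its Wilcoxon signed-rank p-value. Your conclusion needs a significant advantage, which respectable disorder and B-factor predictors can lack. If you keep the partial correlation, add secondary structure to it.

Your coauthor should not measure 0.46 against 1. Even a simulator given the structure may reach only about 0.7. That figure is thinly established, so check it by scoring CABSflex runs started from one conformer of each protein. Show how often each method reaches 0.6 and 0.7.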